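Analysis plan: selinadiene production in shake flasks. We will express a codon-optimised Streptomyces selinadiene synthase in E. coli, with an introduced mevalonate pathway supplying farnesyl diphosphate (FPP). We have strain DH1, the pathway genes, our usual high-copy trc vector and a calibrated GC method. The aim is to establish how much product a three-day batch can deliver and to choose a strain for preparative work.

The primary comparison will be between synthase promoters, with T7 as the starting design. Our usual trc vector may make too little enzyme despite high copy number, codon optimisation and a strong ribosome-binding site. Unused FPP inhibits mevalonate kinase, so a shortage probably slows the upstream pathway as well.

**Strains.** We will use DH1(DE3), because DH1 lacks T7 RNA polymerase. The pathway to FPP will sit under the moderate lacUV5 promoter on a medium-copy p15A plasmid. The synthase alone will sit under T7 on a higher-copy ColE1-type plasmid. A trc control will share the same host and pathway plasmid.

**Cultures.** Flasks will be one-quarter filled with Terrific Broth containing 4% glycerol, overlaid with one-fifth volume of nonane and held at 30°C for 72 hours after induction. We will test several IPTG levels, recognising that IPTG induces both modules and cannot balance them independently. Refinement of these starting conditions will wait until the promoter is chosen.

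**Measurements.** At 24, 48 and 72 hours, titre will be calculated as overlay concentration × overlay volume ÷ aqueous volume, allowing for evaporation. Soluble synthase and intracellular FPP will be measured where possible.

**Interpretation.** More enzyme, less FPP and higher titre under T7 will together indicate that the synthase was limiting. Persistently high FPP will prompt checks of folding and catalytic rate. Low FPP without a titre gain will direct us to precursor supply or expression burden.

**Decision.** Roughly threefold improvement is plausible for a bacterial synthase, but the evidence covers few enzymes, and the gain can be as small as a fifth. Our matched control will therefore decide which strain goes forward. Its overlay will be dried and evaporated under reduced pressure, which is much easier with nonane than dodecane, and the product will be purified on silica with hexanes.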